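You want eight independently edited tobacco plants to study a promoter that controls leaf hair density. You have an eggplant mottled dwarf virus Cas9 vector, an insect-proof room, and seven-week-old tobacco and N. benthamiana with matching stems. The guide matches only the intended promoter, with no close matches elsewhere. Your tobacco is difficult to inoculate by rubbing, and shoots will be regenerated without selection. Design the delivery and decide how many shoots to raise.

Model answer. Off-target cutting is the usual anxiety, but the guide's lack of close matches makes it a minor concern.

The vector must enter through a second plant, so there is a choice of which partner goes on top, followed by a step in which a few cells found whole plants. Reasoning from transport alone is risky in such a choice, because arrival and widespread infection are different things. Likewise, founders represent a tissue only if all its cells are equally able to grow.

Source-sink reasoning would make tobacco the scion. In fact it edits about three times better as the rootstock, probably because infection is more extensive there. This has to be known rather than deduced, and rests on little evidence. Uninfected cells also seem to regenerate preferentially, so a student counting directly from leaf reads would recover only about half the alleles wanted.

I would therefore cut back the tobacco to several leaves with their buds and graft an N. benthamiana wedge into it. After seven days of healing at 27°C and 80% humidity, I would inoculate two scion leaves. Tobacco symptoms should follow in about four weeks. A week later I would sequence young symptomatic leaves and culture the best. If they showed 50% indels, I would expect a quarter of shoots to be edited, need 32 on average, and raise about 45.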